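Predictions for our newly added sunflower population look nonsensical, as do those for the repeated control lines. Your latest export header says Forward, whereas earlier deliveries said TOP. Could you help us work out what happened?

The likeliest cause is that change of strand convention. TOP and Forward report complementary letters at a substantial share of SNPs, so an A/G marker can become T/C. A pipeline expecting TOP may then reverse dosages or treat calls as missing. That would explain why your controls went wrong too, which a new population alone shouldn't cause.

To confirm it, compare the controls' old and new calls marker by marker, before imputation. A strand change leaves some markers matching and the rest consistently complemented. If whole samples instead match other lines, suspect a sample sheet or plate error. If the calls agree but dosages differ, check marker order and which allele your software counts.

The cleanest fix is a re-export from us in TOP, using the same manifest and cluster file as before, with no new genotyping needed. Alternatively, convert using the array's marker-specific TOP and Forward annotation. Don't convert by letters alone, because A/T and C/G SNPs flip invisibly. Without annotation, drop those from both datasets, align the rest and refit.

Then redo imputation and prediction, counting the same allele as in training. Controls should show about 99% concordance or better if the DNA source is unchanged. If they recover but the new population still looks odd, it may be too distant from your training set and need some phenotyping.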